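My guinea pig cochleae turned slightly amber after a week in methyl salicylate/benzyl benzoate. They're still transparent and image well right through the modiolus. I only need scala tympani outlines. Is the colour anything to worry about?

No, a slight amber tint is common in tissue stored in methyl salicylate/benzyl benzoate, and it won't affect your scala tympani outlines. It usually reflects mild oxidation or residual blood pigment. Tracing only needs clear boundaries, and if you can image right through the modiolus, the clearing is doing its job. Go ahead with your usual settings.

If you plan to keep the cochleae, ordinary storage care is enough:

- Keep them fully immersed in the dark at room temperature, in well-filled glass vials to limit contact with air.
- Use tight, PTFE-lined caps, since the mixture attacks many plastics.
- If the liquid itself darkens noticeably, replace it at the same ratio so the refractive index stays the same.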